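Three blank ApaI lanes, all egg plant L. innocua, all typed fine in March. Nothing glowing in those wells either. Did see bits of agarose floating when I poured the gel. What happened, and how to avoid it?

Those three slices most likely came off the comb when you poured, and they were the bits you saw floating. Failed lysis or digestion would leave DNA glowing in or near the well, and degradation usually leaves a smear. With empty wells and good patterns in March, there's little reason to suspect the isolates or the ApaI.

If you still have the gel, look for missing slices at those three positions, and for stray fluorescent pieces or bands elsewhere. Then digest fresh slices from the same plugs and rerun them with these precautions:

- Lay the comb flat, put each slice at the bottom edge of its tooth, and wick away all the buffer with a tissue. A wet slice slides off easily.
- Let the slices air dry for about 5 minutes, then fix each with a small drop of molten agarose and let it set.
- Hold the gel agarose at 55 to 60 °C, since hotter agarose can loosen or soften the slices.
- Stand the comb up gently, check that the slices touch the casting platform, and pour slowly from the far end.
- Count the slices straight after pouring, while you can still nudge one back. Leave the gel for 30 minutes, lift the comb straight up, and seal the wells with agarose.

If slices keep escaping, cast the gel with empty wells, slide the slices in against the front wall, and seal them in. It also helps to digest a spare slice of each isolate, which will keep for a few days in 0.5× TBE in the fridge.

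If the slices turn out to be in place, the plugs probably contain too little DNA, perhaps from a thin suspension or a lost pellet. Stain an undigested sliver beside one from a plug that worked. If it stays dark, remake those plugs from fresh overnight plates, measuring the suspension density. Any leftover March plugs stored cold in TE should still be usable in the meantime.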